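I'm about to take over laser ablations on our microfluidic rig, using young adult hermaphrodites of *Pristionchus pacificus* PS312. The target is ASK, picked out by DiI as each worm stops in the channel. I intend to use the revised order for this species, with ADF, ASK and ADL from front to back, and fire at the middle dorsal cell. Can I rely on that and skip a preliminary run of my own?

No. That order is enough for provisional labels on an image, but I can't undo an ablation, so I need to know that I'm counting from the right cell on this rig.

It is still the right order to start from. The rear cell, AM2, has the ADL-type axon that misses the commissure and splits dorsally and ventrally. The front cell, AM9, has twin cilia with an ADF-like bulb beneath them. Aiming at the front, as I would in *C. elegans*, would probably kill ADF.

The preliminary run is small. I'll stain one batch with DiI and a second with DiO, and send each through the chip. DiO should show just one dorsal cell per side, at the position of the rearmost DiI cell. If it doesn't, I'll test my staining on *C. elegans* and follow the axons before firing.

Agreement will locate the cells, although ASK will remain only the likely name for my target. With that match in hand, I'll count one cell forward from AM2, ablate it and log it as "AM4 (likely ASK)".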